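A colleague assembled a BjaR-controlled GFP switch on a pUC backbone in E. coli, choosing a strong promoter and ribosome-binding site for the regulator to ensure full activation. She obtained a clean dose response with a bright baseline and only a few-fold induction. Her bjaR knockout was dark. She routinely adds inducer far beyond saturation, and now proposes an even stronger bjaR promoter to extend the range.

I would go the other way. The dark knockout ties the leak to BjaR, which is probably already in great excess. Reducing its translation a hundredfold or more can sharply lower background while increasing induced fluorescence. She should give bjaR the very weak ribosome-binding site B0033, build one weaker variant too, and keep GFP translation strong. The first cost is needing more inducer, which she can afford. She should verify the benefit with full curves and choose the highest fold induction that leaves her dose ten to twenty times the half-maximal concentration.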